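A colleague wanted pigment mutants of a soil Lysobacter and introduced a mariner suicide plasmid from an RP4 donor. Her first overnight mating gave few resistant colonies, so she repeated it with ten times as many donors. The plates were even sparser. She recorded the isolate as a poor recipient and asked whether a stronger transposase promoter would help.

Check survival first. Her plasmid lacks entry exclusion, so surplus donors can mate repeatedly with the same cells and kill potential mutants. She should put RP4 trbK inside the transposon, with expression signals active in Lysobacter, so that cells receiving it resist further mating. Protection varies by host, so she should compare both plasmids at low and high donor ratios, fixing recipient input and time. After counterselecting donors, she should count mutants per mating and total survivors against a donor-free control. If trbK restores survival at high ratios, repeated mating was costing her cells.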